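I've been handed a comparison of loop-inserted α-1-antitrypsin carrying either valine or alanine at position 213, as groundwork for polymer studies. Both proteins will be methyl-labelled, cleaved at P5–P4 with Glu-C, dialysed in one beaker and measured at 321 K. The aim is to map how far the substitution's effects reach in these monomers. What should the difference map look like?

A pH mismatch would be the obvious source of stray shifts, but shared dialysis removes it.

I'm also reading fine differences against an enzymatically prepared reference. That misleads when the preparation alters one side of a comparison and spares the other. Against polymer, Glu-C-cleaved protein has a strand four residues too short, and the resulting shifts of up to 0.3 ppm near the base of sheet A look polymer-specific. That comparison calls for chymotrypsin cleavage at P1–P1′.

Here, though, both proteins are cut at the same bond. Their strands are equally long, so there is no mismatch to generate those shifts. I expect the valine 213 peaks to be missing from the alanine variant, with other changes probably concentrated nearby. I'll go ahead with Glu-C, calculate Δδ = √[ΔδH² + (ΔδC/4)²], and read the map as the effect of the substitution.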